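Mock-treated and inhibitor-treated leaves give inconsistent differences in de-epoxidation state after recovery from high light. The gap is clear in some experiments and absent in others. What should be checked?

My best bet is that the effective inhibitor dose or the severity of the light stress varies between runs. First plot the mock and treated values separately for each experiment. If the treated leaves vary, suspect delivery. If the mocks vary too, suspect light, timing or plant history.

I would check these in order:

- Uptake. Petiole feeding depends on transpiration, so recut under water, feed for a fixed 2 to 3 hours in dim light and weigh the vials to estimate the dose. Use fresh stock, and match solvent and pH in the mock. For an inhibitor of PSII repair, confirm that it prevents Fv/Fm recovery after severe light stress.
- Light and leaf temperature. Photoinhibition slows zeaxanthin epoxidation, so a repair inhibitor may produce a larger gap in harsher runs. Measure both at each leaf position, randomise positions and record Fv/Fm during recovery. Streptomycin can also slow epoxidation after milder light, with Fv/Fm matching the mock, but that gap is modest and easily lost in scatter. If that is your inhibitor, replicate enough to resolve about ten percentage points.
- Recovery timing. A single sample can fall before the groups diverge or after both have recovered. Sample before light, at its end and after about 15, 30, 60, 180 and 240 minutes, at a fixed temperature and 10 to 20 µmol photons m⁻² s⁻¹.
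- Starting state. Leaf age and the previous day's light affect both retained zeaxanthin and the amount formed. Use matched leaves, dark adapted overnight, at the same time of day.
- Sample handling. Freeze discs in liquid nitrogen within seconds, and check zeaxanthin's separation from lutein. The total xanthophyll cycle pool per chlorophyll should stay roughly constant.

The quickest way to separate these is one paired experiment at two light intensities, comparing petiole feeding with gentle vacuum infiltration, using four or five plants. Let infiltrated tissue lose its waterlogged appearance first. A gap that becomes consistent with infiltration points to delivery, while one confined to stronger light points to stress severity.

If it remains erratic, run a dose series and try a second inhibitor of the same target. Compare fitted recovery rates with experiment as a block, keeping the runs that showed no gap.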